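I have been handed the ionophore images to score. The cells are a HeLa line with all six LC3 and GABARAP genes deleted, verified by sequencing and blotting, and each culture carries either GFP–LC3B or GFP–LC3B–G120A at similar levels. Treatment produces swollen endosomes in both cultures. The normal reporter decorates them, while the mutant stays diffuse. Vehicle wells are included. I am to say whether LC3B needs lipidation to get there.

Could anything besides the missing lipid keep the mutant off those endosomes? In wild-type cells I would worry about endogenous lipidated LC3, which may be recruited ahead of G120A. A diffuse mutant can mislead in that background, and I would want both reporters in an ATG5 knockout before deciding.

These cells, however, have no endogenous LC3 or GABARAP proteins. The reporters are also in separate cultures, so the only LC3 in the mutant culture is G120A itself. It already has the endosomes to itself and still fails to collect there. The direct comparison will answer the question.

I will score the images blind with one threshold, count endosome-associated puncta per cell, and subtract each reporter's vehicle mean from its treated mean. Expression is similar and the swollen compartments form in both cultures, so neither explains the difference. If the counts agree with what I see by eye, I will report that the data support a lipidation requirement for LC3B recruitment under this treatment.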